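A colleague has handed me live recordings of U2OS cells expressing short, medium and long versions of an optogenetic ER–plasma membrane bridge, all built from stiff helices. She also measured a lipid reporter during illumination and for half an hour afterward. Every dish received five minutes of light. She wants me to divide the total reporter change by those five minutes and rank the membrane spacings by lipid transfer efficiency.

I need a better denominator, because equal light does not buy equal contact. The long bridge should assemble earliest, make the broadest patches, come apart slowest and settle highest above its starting level. Had I trusted local concentration, I would have credited the short bridge with the extra contact time and corrected in the wrong direction.

First I will match cells for expression, which also affects patch size. Next I will obtain area fraction A(t) from masks of the plasma membrane partner, avoiding raw TIRF intensity because spacing changes it. I will integrate A(t) − A₀, the excess over baseline, across the whole reporter measurement.

For a dark period T, fitting A(t) = P + (A_peak − P)exp(−k_off·t) separately for each construct gives a contribution of (P − A₀)T + (A_peak − P)(1 − exp(−k_off·T))/k_off. Dropping that first term would shortchange the long bridge most.

Then I can plot reporter change against accumulated contact. A bigger response from the long bridge might just reflect more contact for longer, so I will compare spacings where those exposures overlap.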